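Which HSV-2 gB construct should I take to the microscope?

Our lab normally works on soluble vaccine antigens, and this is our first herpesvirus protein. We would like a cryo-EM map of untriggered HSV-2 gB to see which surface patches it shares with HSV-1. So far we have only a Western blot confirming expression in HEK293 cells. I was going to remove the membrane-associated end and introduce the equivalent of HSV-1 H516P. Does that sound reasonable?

I would skip both edits. Truncation risks losing the membrane-proximal region's grip on the fusion loops. As for proline, it works in other fusogens by occupying a hinge that is bent before fusion. HSV-1 gB has a straight central helix both before and after fusion, and H516P catches it in between, kinked and open. You could mistake that opening for a difference between the viruses.

Try the complete mature wild-type protein, with a signal peptide and N-terminal tag, in human suspension cells. Solubilize it in DDM/CHS at pH 8. For HSV-1, that leaves roughly 80% closed, helped by an N-terminal tethering helix that appears conserved in HSV-2.

I am extrapolating, so sort your prefusion-like particles in 3D and tally the states. You want straight, closely packed helices with no crack at the apex.

Should the mixture prove troublesome, use an alignment and your closed map to locate the counterparts of HSV-1 S392C/A527C. Test that disulfide alone against wild type. Keep wild type for the surface comparison, because the bond can distort its loop.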